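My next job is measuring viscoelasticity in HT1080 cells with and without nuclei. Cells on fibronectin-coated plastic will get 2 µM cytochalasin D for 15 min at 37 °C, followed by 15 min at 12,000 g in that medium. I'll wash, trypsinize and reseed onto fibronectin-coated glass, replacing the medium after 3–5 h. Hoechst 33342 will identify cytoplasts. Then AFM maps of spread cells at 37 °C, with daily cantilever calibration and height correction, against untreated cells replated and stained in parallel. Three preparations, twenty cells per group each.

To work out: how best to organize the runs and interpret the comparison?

The mechanical signal comes largely from the actin cortex, so its fate matters most. Cytochalasin weakens it, and centrifugation pulls out the nucleus with a rim of cytoplasm and membrane, leaving the cytoplast attached. Washing removes the drug, detached material and debris, and reseeding selects cells able to attach again.

Lingering damage could be mistaken for an effect of nuclear loss, since the controls receive neither drug nor spin. It would have to persist for hours in cells that nevertheless spread. Cytochalasin D is reversible, with actin typically recovering within roughly an hour of washout, and spreading itself requires working actin assembly and adhesion. After 3–5 hours, a residual effect large enough to dominate is unlikely. Any cells that kept their nuclei through the spin also reach the same glass, providing a convenient internal check.

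At the AFM step, part of the measured force can come from the glass beneath, particularly if cytoplasts are thinner. The planned height correction addresses this, provided indentations remain modest relative to local height and the thinnest margins are excluded. At the averaging step, positions over a nucleus have no direct counterpart in a cytoplast, so central and surrounding regions are best summarised separately.

The plan can proceed as designed. Measure both groups from each preparation on the same day, alternating dishes within a matched window after the medium change, with the same probe, indentation depth and loading rate. Choose well-spread cells, confirm Hoechst status through focus, and record height and area. Reduce each map to per-cell values and compare groups within each preparation. A consistent difference can reasonably be read as the effect of enucleation, including the accompanying changes in shape and cytoskeletal tension, rather than the stiffness of the nucleus itself. Similar values would suggest that cortex and cytoplasm dominate at the depths probed.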